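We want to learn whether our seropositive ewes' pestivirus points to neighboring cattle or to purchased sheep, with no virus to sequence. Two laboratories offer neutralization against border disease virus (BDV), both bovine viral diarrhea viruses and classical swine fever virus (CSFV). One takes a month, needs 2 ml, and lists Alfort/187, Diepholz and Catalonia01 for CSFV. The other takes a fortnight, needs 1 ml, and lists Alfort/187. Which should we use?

Look at how many forms of each target get tested. Monitor only one, and the rest can seem absent, just as an oxidized peptide vanishes from a mass spectrometry assay set to its original mass.

Alfort/187 is genotype 1. Sparse evidence indicates that ewes with a CSFV-related ovine pestivirus generally neutralize it less well than BDV, while neutralizing genotype 2 strongly. The quicker laboratory could send you tracing BDV that was never there.

Choose the first, because one strain cannot represent CSFV and its other two are genotype 2. Request all strains in the initial run, ideally with the ovine virus. Require a fourfold lead between species' highest endpoints, and take any CSFV lead to your veterinary authority.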